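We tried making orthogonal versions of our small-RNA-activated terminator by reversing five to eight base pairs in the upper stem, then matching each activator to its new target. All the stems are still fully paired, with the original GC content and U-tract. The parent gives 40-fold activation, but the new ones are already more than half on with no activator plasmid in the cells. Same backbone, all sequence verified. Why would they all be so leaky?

My best bet is that the reversals weakened the terminators themselves. As few as four flipped pairs at the loop end can cause leak despite unchanged pairing, GC content and U-tract, though the limit will depend on the terminator. The reason is uncertain, but flips can change base stacking and how quickly the hairpin folds. It has only the brief pause at the U-tract to close, and folding starts near the loop, right where you made the changes.

The closely related possibility is misfolding. The new 5′ arm emerges first and may pair with upstream leader before its partner is made, acting as a built-in activator. A full-length prediction can look perfect despite this. Less likely, if your edits reached further down the stem, is a change in pausing.

Compare hairpin energies with the parent's, then fold progressively longer transcripts, or use Kinefold, to look for competing helices. Good predictions won't rule out a damaged terminator. The quickest bench test is to delete the upstream activator-binding region from the parent and two variants, keeping the complete hairpin and U-tract, and measure them without activator against a no-terminator control. If the variants now terminate like the trimmed parent, upstream pairing is responsible, and you can mutate the offending leader bases. If they still leak, return to the parent stem and add flips one pair at a time, separately from each end of the segment, as the end further from the loop may tolerate more. Test each in trimmed form and keep those that terminate like the parent.

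For the next set, I'd keep the parent terminator intact and put the specificity in the unstructured region just upstream, where the activator first binds. Use NUPACK to design six to eight recognition regions of about 40 bases, with little self-structure or cross-binding. Screen the targets alone for leak first, then build activators only for the tight ones and test every pairing.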